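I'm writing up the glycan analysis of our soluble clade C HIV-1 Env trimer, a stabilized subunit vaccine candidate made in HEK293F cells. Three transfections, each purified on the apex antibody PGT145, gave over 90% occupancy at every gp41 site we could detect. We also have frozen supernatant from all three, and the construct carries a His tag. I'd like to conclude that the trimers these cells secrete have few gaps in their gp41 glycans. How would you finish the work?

Purify trimer from each frozen supernatant by nickel capture and size exclusion, and base your conclusion on that material. PGT145 depends on conformation and glycans, so it selects a subset whose occupancy can be 20 percentage points or more higher, even down in gp41. All three transfections underwent that selection.

Confirm trimer size on a native gel, then repeat your analysis unchanged, calculating glycosylated signal over total signal for each site. Evidence across constructs is scarce, so compare routes site by site against transfection variability. Label your existing numbers as PGT145-purified.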